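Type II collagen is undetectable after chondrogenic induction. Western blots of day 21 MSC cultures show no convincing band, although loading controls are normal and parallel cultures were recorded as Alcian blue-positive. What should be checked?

Check first that the cultures really made cartilage. Alcian blue also stains non-cartilage matrix, especially at pH 2.5 or in dense monolayers, and poorly chondrogenic MSCs can stain strongly inside their cells, so the blot may be right. Re-examine any stained monolayers at 20× in brightfield and phase contrast, counting only blue between and beyond the cells as matrix. Then process native cartilage alongside your samples, both for blotting and for safranin O and collagen II staining of sections.

1. If cartilage works but your cultures are negative by both methods, fix the induction. Use pellets of 250,000 early-passage cells in serum-free chondrogenic medium containing proline, fresh 10 ng/mL TGF-β3 and 50 µg/mL ascorbate-2-phosphate. Extend to 28 days and include a proven donor. If only that donor succeeds, change cells.

2. If your sections are positive but the blot is blank, suspect extraction. Crosslinked collagen is largely discarded with the RIPA pellet, while loading controls extract normally. Digest that residue with 1 mg/mL pepsin in 0.5 M acetic acid for 24 to 48 hours at 4°C, then neutralise. Pepsin destroys housekeeping proteins, so load by starting material.

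3. If the cartilage extract is also blank, test detection with purified collagen II. Confirm that the antibody recognises your species and denatured collagen, and that its epitope survives pepsin. Use a 6% gel and wet transfer, expecting chains around 130 to 150 kDa, with larger precursors.

If results remain ambiguous, run COL2A1 and ACAN qPCR against uninduced cells. Little or no induction means further blot optimisation is unlikely to help.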